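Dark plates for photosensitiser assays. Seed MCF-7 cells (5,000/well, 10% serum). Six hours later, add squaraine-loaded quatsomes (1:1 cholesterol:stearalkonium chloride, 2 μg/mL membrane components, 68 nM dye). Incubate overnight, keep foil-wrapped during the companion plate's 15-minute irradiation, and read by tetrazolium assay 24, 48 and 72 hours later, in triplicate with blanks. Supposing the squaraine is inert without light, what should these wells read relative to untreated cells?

With the dye inert in the dark, any loss of signal would have to come mainly from the carrier. Stearalkonium chloride is a cationic surfactant that can damage plasma and mitochondrial membranes, so it could kill cells without light and inflate the apparent phototoxicity on the companion plate.

The question is whether enough is available. Cholesterol and stearalkonium chloride have similar molecular weights, so 2 μg/mL of membrane components contains about 1 μg/mL of surfactant, or roughly 2.5 μM. As a free compound, that would approach the range where long-chain quaternary ammonium salts harm cultured cells. Here, however, it is paired with cholesterol in a stable bilayer, and its C18 chain gives it little tendency to escape into water. The 10% serum also supplies a few milligrams of protein per millilitre, which coats the vesicles, masks their charge and binds released surfactant. Albumin alone is in roughly tenfold molar excess. Substantial killing would therefore probably need a severalfold higher dose, although slight growth slowing over three days is possible.

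Absorbance by the dye is a smaller concern. At 68 nM, even a strongly absorbing squaraine contributes only about 0.01 absorbance units at its peak, and less at the formazan wavelength.

The dark wells should read close to untreated cells at 24, 48 and 72 hours, roughly 90–100% after blank subtraction, with the raw signal rising in both as the cells grow. A large drop confined to the irradiated, dye-treated wells can then be attributed to light-triggered killing.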